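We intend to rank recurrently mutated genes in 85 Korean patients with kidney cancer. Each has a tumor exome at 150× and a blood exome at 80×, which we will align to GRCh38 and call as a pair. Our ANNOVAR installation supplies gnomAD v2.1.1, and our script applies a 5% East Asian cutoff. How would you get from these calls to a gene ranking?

The usual approach is to filter with whichever gnomAD release is installed, and its weakness appears when that database is the only defense against inherited variants. In tumor-only GRCh38 exomes, an older annotation can miss very common alleles and leave them looking like recurrent mutations.

You have a well-covered blood exome for every patient, however. An inherited allele shows up in that person's blood whether or not gnomAD lists it, and paired calling rejects it on that evidence. The release therefore matters little for your germline removal.

Begin by confirming that each tumor and blood pair comes from the same person. Run the paired caller with its standard quality filters, requiring adequate blood depth at each candidate site. Annotate the passing calls and apply your cutoff as planned. Then count each patient once per gene, and test recurrence against a background that accounts for gene length and mutation rate. Inspect the tumor and blood reads behind the leading hits, as you would in any project. Go ahead with your existing installation.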